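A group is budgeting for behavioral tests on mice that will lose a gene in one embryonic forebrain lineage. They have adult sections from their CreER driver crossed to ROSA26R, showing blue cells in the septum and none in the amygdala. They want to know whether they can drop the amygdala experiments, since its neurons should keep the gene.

A descendant stains only if recombination occurred and the reporter remains detectable. Therefore:

Stained neurons = descendant neurons × fraction recombined × fraction of those detectably expressing lacZ.

Zero staining thus cannot establish zero descendants. Check the second factor first, through Cre timing and efficiency, since well-driven ROSA26R marks most adult forebrain neurons. Findings on the third vary between laboratories, with unexplained, qualitative gaps in Fgf8-CreER and Fgf17-CreER lineages even before birth. Before dropping experiments, test that factor with a matched cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which omits progenitors. Amygdala neurons appearing only there suggest ROSA26R missed them.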